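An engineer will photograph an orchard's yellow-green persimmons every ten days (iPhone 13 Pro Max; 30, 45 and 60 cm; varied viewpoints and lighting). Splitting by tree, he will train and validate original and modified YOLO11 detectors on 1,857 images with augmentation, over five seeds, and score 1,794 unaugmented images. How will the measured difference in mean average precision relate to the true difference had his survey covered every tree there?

The measured difference should be a good estimate of the orchard-wide difference. Splitting by tree keeps repeat photographs of the same fruit from appearing in both training and testing, the test images are unaugmented, and averaging five seeds reduces the luck of training. Both detectors also face the same 1,794 images, so much of the effect of unusually easy or hard scenes cancels.

One might wonder whether the modified detector simply suits this phone, site and shooting routine, and would lose its advantage on other photographs. For that to bias the estimate, the images it is meant to represent would have to be acquired differently from the test images. Here they would not be. Extending his survey to every tree would mean the same orchard, phone and three distances, with the same mix of viewpoints and lighting. Any advantage tied to those conditions is therefore part of the true difference he is estimating. It would matter only for a claim about other cameras or orchards.

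What remains is ordinary sampling error from which trees were tested, plus a little seed variation, and neither favours one detector. He can size these by resampling whole test trees and looking at the spread across seeds.

So the obvious reading holds. The measured difference in mean average precision should lie close to the all-tree value, with no systematic tendency to overstate or understate it.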